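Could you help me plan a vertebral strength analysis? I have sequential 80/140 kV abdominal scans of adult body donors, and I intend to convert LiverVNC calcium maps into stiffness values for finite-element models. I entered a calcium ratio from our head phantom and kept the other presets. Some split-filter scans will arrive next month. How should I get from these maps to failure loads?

Rebuild the maps before assigning stiffness. The preset iodine beam-hardening correction overcompensates for calcium, so your sequential maps probably miss about 20%, leaving it in the subtracted image and weakening your models. Next month's maps could saturate in either direction.

Image calcium standards at head and donor sizes in both modes, fitting low-energy HU against high-energy HU. Enlargement can steepen the sequential slope yet flatten the split-filter one, although evidence is sparse, so establish your own trends. Then reprocess without the correction, using matching slopes, and recalibrate concentration before computing loads.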